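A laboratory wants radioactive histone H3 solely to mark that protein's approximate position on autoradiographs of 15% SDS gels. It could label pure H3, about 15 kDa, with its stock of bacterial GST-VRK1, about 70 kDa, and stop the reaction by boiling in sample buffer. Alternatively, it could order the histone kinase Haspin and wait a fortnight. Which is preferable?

Self-labelled kinase might seem a source of confusion, but at 70 kDa it runs far above the histone.

A subtler issue is the use of a fusion, since an added domain can change which partners a protein acts upon. GST-VRK1 preparations can radiolabel H3 when the cleaved kinase does not, even with normal activity on an established substrate. Anyone claiming H3 as a target of VRK1 itself would need to compare both forms on both substrates.

No such claim is being made here. The labelling may well depend on the tagged preparation, but the product is still H3, and only its position matters.

The laboratory should use its stock as it is. Incubate enzyme, histone and radioactive ATP, boil, and load enough to give a clear band. Align the film with the stained gel as usual, and use that band as the marker.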